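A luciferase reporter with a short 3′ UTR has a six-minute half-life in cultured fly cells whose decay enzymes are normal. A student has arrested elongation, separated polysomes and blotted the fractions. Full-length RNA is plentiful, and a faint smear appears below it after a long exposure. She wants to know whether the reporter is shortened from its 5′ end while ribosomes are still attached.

Let full-length RNA, F, be made at rate s and enter decay with rate constant k. Let intermediates, I, disappear with rate constant c. In this simple model, dF/dt = s − kF and dI/dt = kF − cI.

At steady state, I/F = k/c, which is small when intermediates are cleared quickly. Longer exposure cannot improve this ratio.

Now set s to zero. F falls immediately, whereas dI/dt is initially still zero. The intermediates lag behind, so I/F rises. The cost is signal, since the fraction of F remaining is 2^(−t/half-life). Six minutes leaves half, but twenty-four leaves about 6%.

She should therefore stop transcription with 5 µg/mL actinomycin D, wait about six minutes, and add 100 µg/mL emetine on top to prevent ribosome runoff. Ten minutes later, she should harvest, fractionate and probe each end of the coding region. Shortened polysomal RNA detected only by the 3′ probe supports 5′-to-3′ decay behind ribosomes.

The gain is established only qualitatively, so she should compare a shorter interval and emetine alone. The enriched fragments cannot measure decay rates.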